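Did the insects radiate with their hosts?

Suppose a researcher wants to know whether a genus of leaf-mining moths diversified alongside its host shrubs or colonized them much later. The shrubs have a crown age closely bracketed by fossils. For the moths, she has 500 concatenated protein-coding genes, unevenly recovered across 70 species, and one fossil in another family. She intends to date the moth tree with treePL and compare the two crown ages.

An apparent lag between host and insect can arise from sequence processing. With depths measured in substitutions per site,

moth crown age ≈ calibration age × crown depth / calibrated node depth.

If misaligned outgroups inflate only the denominator by half, the moths appear a third younger. Their relationships need not change, and resampling the alignment simply reproduces the distortion. The shrubs' bracketing fossils leave less room for such movement.

Before comparing ages, therefore, re-date the moths under alternative processing. Prepare a codon-aware alignment and another defensible one. Screen each at three levels of sample completeness, for example 15%, 50% and 80%, sparing the taxa that define both nodes in the formula. Under a constant calibration, refit branch lengths, cross-validate smoothing and date replicates for every combination. Trace conflicts by changing one step at a time on a common taxon set, then vary the calibration and clock model for the best-quality, oldest and youngest versions.

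Infer late colonization only if the entire sensitivity range postdates the hosts' interval. These effects are too sparsely documented for any correction factor to replace the reruns.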